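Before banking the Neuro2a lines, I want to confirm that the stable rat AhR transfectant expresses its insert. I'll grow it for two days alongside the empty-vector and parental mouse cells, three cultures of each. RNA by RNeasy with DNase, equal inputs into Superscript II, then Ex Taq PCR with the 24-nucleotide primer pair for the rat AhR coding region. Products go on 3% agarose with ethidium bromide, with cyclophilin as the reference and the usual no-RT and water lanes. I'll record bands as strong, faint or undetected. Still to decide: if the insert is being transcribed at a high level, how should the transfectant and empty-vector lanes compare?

During those two days, your transfectant should keep transcribing the insert from its constitutive promoter, with no need for ligand. That is too short for appreciable silencing in an established line, and lysis promptly preserves the RNA. Integrated cDNA could give the same product as the message, but your DNase step and no-RT lanes cover that.

The empty-vector cells make only whatever mouse Ahr message Neuro2a normally carries. Rat primers might miss it if there are mismatches near their 3′ ends, or amplify it if the sites are conserved. Missing it would matter if you were claiming that the controls lack AhR, but it does no harm when confirming a rat insert. Even with perfect cross-priming, the endogenous message should be much scarcer, so the bands would converge only if you cycled well into plateau.

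Expect a strong band of the predicted size in all three transfectant cultures, with the empty-vector lanes undetected or at most faint, matching the parental cells. Cyclophilin should be similar throughout, and the no-RT and water lanes should be blank. That pattern confirms transcription of the insert and supports banking the line.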